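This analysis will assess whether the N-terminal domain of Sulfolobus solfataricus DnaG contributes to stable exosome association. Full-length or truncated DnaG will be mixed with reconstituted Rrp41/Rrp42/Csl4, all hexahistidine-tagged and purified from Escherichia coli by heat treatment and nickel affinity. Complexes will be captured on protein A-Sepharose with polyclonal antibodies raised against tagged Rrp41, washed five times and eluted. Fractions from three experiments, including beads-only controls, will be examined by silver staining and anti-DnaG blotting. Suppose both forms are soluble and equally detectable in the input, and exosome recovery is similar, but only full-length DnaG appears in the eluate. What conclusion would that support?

Because the antiserum was raised against tagged Rrp41, it may contain antibodies to the hexahistidine tag that could capture DnaG directly. Beads-only controls would not reveal this. However, both forms of DnaG carry the tag, so such antibodies should recover both. To produce the stated result, tag recognition would have to be substantial for the full-length protein and essentially absent for the truncation. Different tag exposure could do that, but it is unlikely, and the missing truncated protein is itself evidence against tag-mediated capture. Immunoprecipitating full-length DnaG without exosome would check it directly.

The deletion might instead damage the folding of the remaining protein. That would have to happen while leaving it soluble through heat treatment and purification, which argues against gross misfolding, although a local change remains possible. Equal detection in the inputs also rules out loss of antibody epitopes as the reason for its absence, and similar exosome recovery excludes a failed precipitation.

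Co-purifying E. coli RNA could also bridge DnaG to the exosome, since both bind RNA. Enough would have to survive purification to hold the proteins together through five washes. That is less likely than protein-mediated association, given that DnaG is an established partner of the Csl4-containing exosome, although nuclease treatment would strengthen any claim of direct binding.

Taking the truncation to be the N-terminal deletion, the result supports the conclusion that this domain contributes to stable association with the Rrp41/Rrp42/Csl4 exosome and is needed for detectable retention under these conditions. It does not show that the domain is sufficient for binding or forms the contact surface itself, and the remainder of DnaG may still bind too weakly to survive the washes.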